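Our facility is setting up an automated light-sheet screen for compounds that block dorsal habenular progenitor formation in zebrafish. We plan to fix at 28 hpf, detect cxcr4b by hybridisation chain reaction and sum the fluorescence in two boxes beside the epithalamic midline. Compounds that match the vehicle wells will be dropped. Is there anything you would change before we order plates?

Move fixation to about 36 hpf and redraw the boxes. At 28 hpf, they would mostly measure pineal projection neurons, since habenular cxcr4b has appeared in a few left-hand cells at best. A compound that eliminated the progenitors but spared the pineal would be discarded as inactive, however sensitive your imaging.

Add nuclear and HuC/D channels, mask the pineal anatomically, and measure each neighbouring habenula separately. Run a pilot plate to check that nearly every vehicle embryo is positive. Validate hits in stage-matched embryos with brn3a at 48 hpf, masking out the tectum.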